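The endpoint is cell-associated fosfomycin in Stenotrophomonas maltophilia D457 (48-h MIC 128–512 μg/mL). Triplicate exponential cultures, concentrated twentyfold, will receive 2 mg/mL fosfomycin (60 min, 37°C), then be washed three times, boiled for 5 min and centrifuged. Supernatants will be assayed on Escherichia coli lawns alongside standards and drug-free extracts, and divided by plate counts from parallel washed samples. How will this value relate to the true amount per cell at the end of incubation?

The obvious reading is that the value estimates the active fosfomycin held per cell at 60 minutes. Fosfomycin should largely survive brief boiling, the standards convert inhibition zones into amounts, and the drug-free extracts reveal any inhibition from the bacteria themselves. The counted cells have been through the same washes, so pellet losses largely cancel.

The loading dose could undo this, since 2 mg/mL is about 4 to 16 times the MIC. Lysed cells would release their drug, while cells that retained drug but could no longer form colonies would shrink the denominator and inflate the result. For either to matter much, a substantial fraction of the population would have to be damaged within the hour.

That is unlikely under these conditions. The MIC describes inhibition of a small inoculum over two days, whereas this is a very dense suspension exposed for one hour. Fosfomycin blocks the supply of new peptidoglycan precursors, so lysis depends on continued growth. An hour is roughly one generation for this organism in a well-aerated culture, and cells concentrated twentyfold will quickly become short of oxygen and grow much more slowly. Dilution for plating then removes the external drug. Some loss of viability is possible, but even a 20% loss, with all the drug retained, would raise the estimate only 1.25-fold, which is comparable to the ordinary uncertainty of plate counts and zone measurements.

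The straightforward reading therefore holds. We will report the mean and spread of the three cultures as fosfomycin per colony-forming unit, and treat it as a reasonable approximation of the amount per cell at the end of incubation. As with any washed-cell bioassay, it describes retained, extractable, active drug, so it will probably fall somewhat below the true total.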